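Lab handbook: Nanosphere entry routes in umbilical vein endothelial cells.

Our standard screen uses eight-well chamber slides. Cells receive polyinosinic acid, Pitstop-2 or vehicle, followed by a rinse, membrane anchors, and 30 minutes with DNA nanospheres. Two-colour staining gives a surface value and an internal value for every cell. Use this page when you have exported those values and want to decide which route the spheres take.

Pretreated cells can capture fewer spheres, even with synthetic anchoring.

1. Expect both values to decline, because attachment can suffer alongside entry.
2. Subtract background and normalise each colour to vehicle, because the dyes differ in brightness.
3. Compare the declines before proposing a route. A much steeper internal decline suggests blocked entry, while matching declines could reflect binding alone.
4. Check against vehicle wells given fewer spheres to match surface signal, because uptake does not track binding proportionally.
5. Verify binding at 4 °C, because evidence for this effect remains sparse.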